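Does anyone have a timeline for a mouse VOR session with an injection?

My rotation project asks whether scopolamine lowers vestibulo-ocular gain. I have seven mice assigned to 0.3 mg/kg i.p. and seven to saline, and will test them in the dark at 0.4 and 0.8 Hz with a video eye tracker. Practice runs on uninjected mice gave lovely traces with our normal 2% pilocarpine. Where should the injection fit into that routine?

The pupil you track is controlled by two muscles, and pilocarpine only works the constricting one, through receptors that scopolamine blocks. Your practice runs therefore won't predict drug days. Expect dilation within minutes, lasting an hour and a half or more. Extra pilocarpine or carbachol meets the same obstacle.

Add Combigan (brimonidine 0.2%/timolol 0.5%), whose brimonidine reduces the noradrenaline reaching the dilating muscle. Give both drops to all fourteen mice, baselines included, or your groups will differ in two ways.

Inject and immediately apply 1–2 μL of Combigan. Five minutes on, apply the same volume of your pilocarpine, dabbing away overflow both times. Record from about minute 20, on one timetable for everyone, and be done by minute 90.

That recipe is unvalidated and the evidence is informal, so rehearse with scopolamine in darkness and settle on the least that works. Adjust calibration for measured pupil diameter. Combigan can sedate and slow the heart, so follow alertness and temperature, and test it against plain pilocarpine in saline animals. Well-tracked gains around half of control can be a true scopolamine effect.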